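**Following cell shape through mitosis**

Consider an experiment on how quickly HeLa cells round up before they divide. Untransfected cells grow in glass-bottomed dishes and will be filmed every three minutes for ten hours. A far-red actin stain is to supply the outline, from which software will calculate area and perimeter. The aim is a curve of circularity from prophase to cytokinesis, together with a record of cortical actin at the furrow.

Stain these cells with SiR-XActin, use no verapamil, and leave the probe in the dish throughout filming.

The familiar choice, SiR-actin, is a different compound that binds filaments about 100 times more tightly and stabilises them. It labels HeLa cells unevenly, exaggerates stress fibres and shows furrows poorly. Even 100 nM can produce aggregates and blebs over six hours, while 30 nM gives little signal after two. Adding verapamil to block dye efflux can make cells bleb within an hour.

This matters because circularity is 4π × area / perimeter². If blebs add 10% to the perimeter at constant area, circularity falls by 17%, and a rounded cell appears incompletely rounded. The weaker binder gives even labelling with much less disturbance.

The procedure has five steps.

1. Add SiR-XActin to the culture medium at 0.5–1 µM, starting at 1 µM for dividing HeLa cells.
2. Incubate for about two hours at 37°C.
3. Film without washing. Include the probe in any replacement medium, since the signal washes out quickly but can last over a day with probe present.
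4. Before the main experiment, try this schedule in a twelve-hour pilot, covering both staining and filming. Keep the lowest dose that outlines most cells visible in transmitted light.
5. In that pilot, compare circularity and blebbing with a solvent-only dish, using transmitted light for both. Inspect the fluorescence for aggregates and thickened fibres.

Brief blebbing at the poles in anaphase is normal. Blebbing throughout rounding, or in many interphase cells, suggests an artefact. Punctual division does not clear a stain, because shape can be distorted without an appreciable delay.

The pilot is worth the time because the evidence comes from the probe's developers and is mostly qualitative. The bias in circularity is expected from geometry and has not been measured directly.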